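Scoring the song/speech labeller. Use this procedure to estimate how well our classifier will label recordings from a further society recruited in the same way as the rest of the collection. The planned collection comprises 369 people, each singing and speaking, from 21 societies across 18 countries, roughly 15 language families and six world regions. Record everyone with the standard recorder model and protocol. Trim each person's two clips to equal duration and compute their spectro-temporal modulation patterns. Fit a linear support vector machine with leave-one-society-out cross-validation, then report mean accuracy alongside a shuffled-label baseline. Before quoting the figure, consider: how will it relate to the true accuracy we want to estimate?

Let's imagine that we quote a high accuracy, the shuffled baseline sits at 50%, and the next society scores much worse. What could we have missed? Shuffling destroys useful cues and misleading shortcuts alike, so we need to look for something that the held-out societies shared with the training data but the new one lacks.

The best candidate is the split. With 21 societies in about 15 language families and six regions, a held-out society will sometimes have relatives or neighbours in training. That could flatter us if we were predicting performance in an entirely unsampled region. But our target is another society recruited in the same way, which should have relatives and neighbours in the collection about as often. The split therefore reproduces the intended use, and it also keeps each person's two clips together.

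Could we instead have learned a recording artefact? It would have to distinguish song from speech across many sites, then vanish at the next. Each person supplies both classes with the same equipment and equal durations, and the next society follows the same protocol, so there is little room for that.

Finally, each fold trains on 20 societies, whereas our final classifier uses 21. That tends to make the estimate pessimistic, but roughly 5% more training data should change a linear classifier's accuracy very little.

So we can quote the mean across held-out societies as an approximately unbiased, perhaps slightly conservative, estimate of expected accuracy in a further society, with any scaling and tuning kept inside the training folds as usual. We should show the spread across societies too, because a single disappointing newcomer would more likely reflect ordinary variation than a fault in the procedure.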